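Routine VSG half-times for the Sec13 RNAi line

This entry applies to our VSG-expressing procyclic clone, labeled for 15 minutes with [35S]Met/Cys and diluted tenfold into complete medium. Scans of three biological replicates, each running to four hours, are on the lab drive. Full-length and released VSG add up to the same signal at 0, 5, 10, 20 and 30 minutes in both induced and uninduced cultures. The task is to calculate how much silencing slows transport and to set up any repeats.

1. Keep the dilution chase. Cycloheximide is needed when cells continue to incorporate label after dilution, as some procyclic VSG RNAi lines do for up to 30 minutes, obscuring precursor loss. That would make the combined signal grow. Here it is constant under both conditions, so the pulse ends on time and the existing scans are usable.
2. Divide each full-length band by its time-zero value. That reference is sound, so retain all the early points.
3. Fit F(t) = exp(−kt) to the replicates for each condition. Give the half-time, ln(2)/k, with a confidence interval so that readers can judge the difference between induced and uninduced cells.
4. Mark any half-time above four hours as an extrapolation, because sampling ended before half the protein had gone.
5. Describe the result as overall transport, since the band disappears only after ER exit, arrival at the surface and cleavage.
6. Run repeats with nine volumes of plain, warm complete medium. An inhibitor would correct nothing in this clone and might disturb trafficking.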